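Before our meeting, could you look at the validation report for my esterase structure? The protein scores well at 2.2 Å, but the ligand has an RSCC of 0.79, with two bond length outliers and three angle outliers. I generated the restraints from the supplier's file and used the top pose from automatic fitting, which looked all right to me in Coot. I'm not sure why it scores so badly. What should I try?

I don't have the report itself, but from those numbers my best bet is a partly wrong pose or incomplete occupancy, possibly with a separate restraint problem. An RSCC of 0.79 measures a doubtful fit to density, while the outliers concern geometry, so fixing one may not fix the other.

First, delete the ligand, refine for several cycles, and inspect the difference map at 3 sigma, with the 2mFo-DFc map at 1 sigma. Low contours can make almost any pose look reasonable. If the density has the ligand's shape, try the other ranked poses and flipped orientations, refining each and checking its hydrogen bonds. If it is uniformly weak, with ligand B factors well above those of neighbouring residues, refine a single group occupancy starting near 0.7. If only a tail is missing, that part is probably disordered.

Because this is an esterase, also check whether your compound could have reacted. Truncated density may be a hydrolysis product, while density continuous with the catalytic serine suggests an adduct needing a link. A small or shapeless blob may instead be glycerol, PEG or buffer.

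For the geometry, compare the supplier's file with the intended compound, checking bond orders, stereochemistry and protonation. Regenerate the restraints from a verified SMILES using AceDRG or Grade2, and load the same dictionary into both Coot and refinement. Outliers with Z scores just above 2 are common, but large or clustered ones suggest wrong chemistry or a strained fit.

Bring the omit map and the outlier list to the meeting. An RSCC around 0.9 or better after rebuilding would be reassuring. If the omit density stays unconvincing, leave the ligand out and repeat with a more concentrated soak, or with a brief soak or inactive mutant if it is being hydrolysed.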